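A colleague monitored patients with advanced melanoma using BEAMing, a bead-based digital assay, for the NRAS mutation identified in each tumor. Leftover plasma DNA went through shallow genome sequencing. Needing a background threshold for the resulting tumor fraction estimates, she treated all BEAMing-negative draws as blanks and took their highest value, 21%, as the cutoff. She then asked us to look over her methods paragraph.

These draws cannot be assumed to be blanks. Like ddPCR, BEAMing reports on a chosen mutation, and plasma lacking that signal can still contain abundant tumor DNA. Her 21% sample may be such a case, and using it as the cutoff could discard many real measurements.

She should rebuild the threshold from two groups: healthy donors who were not used for normalization, and patients shown to have little disease by evidence beyond the NRAS result. Donors alone may give an optimistic answer. Borrowing ichorCNA's nominal 3% limit would also be unsafe, because the software bottoms out around 5% in some datasets and reaches zero in others, even when tumor DNA is present. Plotting estimates against positive BEAMing allele fractions will help reveal whether hers flatten at the low end.

Negative draws that stand well clear of the new floor should be kept as plausible tumor signal and compared with tissue copy number, other time points and scans. Agreement from a second copy number program would not be independent proof, as it would use the same reads.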